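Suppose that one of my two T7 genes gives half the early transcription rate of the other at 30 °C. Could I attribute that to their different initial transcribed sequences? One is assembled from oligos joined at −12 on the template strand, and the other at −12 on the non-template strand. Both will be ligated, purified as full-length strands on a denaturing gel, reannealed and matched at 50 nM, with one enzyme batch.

At first sight, your sequence comparison is tangled with a difference in assembly. Breaks on opposite strands of a binding site can affect an enzyme unequally, possibly by altering its affinity. An unsealed T7 promoter shows this at −12, where a template nick leaves activity near normal and a non-template nick roughly doubles response times.

That effect needs a break to be present during transcription. Ligation seals yours, and the denaturing gel removes any pieces that failed to join. Both promoters will therefore be ordinary continuous duplexes, with no trace of where the oligos met.

Compare the early rates in your usual replicates. If the twofold difference is reproducible, you can attribute it to the transcribed sequences.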